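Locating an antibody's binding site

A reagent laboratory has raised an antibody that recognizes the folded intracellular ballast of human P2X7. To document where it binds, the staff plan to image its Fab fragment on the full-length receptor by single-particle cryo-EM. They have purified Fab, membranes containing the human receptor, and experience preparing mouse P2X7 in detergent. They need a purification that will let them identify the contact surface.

An epitope can be mapped only if the domain carrying it is resolved, and here that depends heavily on cholesteryl hemisuccinate (CHS). The mouse recipe pairs 40 mM dodecyl maltoside (DDM) with 8 mM CHS, but the human receptor should receive about twice as much sterol. With too little, the extracellular and transmembrane regions look nearly normal while the cap, C-cys anchor and ballast weaken or vanish. The staff could easily blame the Fab for disordering its target.

Begin by homogenizing the membranes in a buffer of 50 mM Tris, pH 8.0, with 150 mM NaCl and 15% glycerol. Then make the critical change by solubilizing at **40 mM DDM and 17 mM CHS**. Each 50 mL of final extract takes 1.02 g DDM and 517 mg CHS Tris salt, sonicated beforehand until dissolved. Ready-made 5:1 and 10:1 mixtures fall well short of this roughly 2:1 weight ratio in the CHS they deliver.

The remaining steps are familiar from the mouse protein. Stir for 90 minutes and centrifuge for an hour at 186,000 × g, keeping the sample at 4 °C. Carry out affinity chromatography in Tris-buffered saline supplemented with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Finish on a sizing column in 20 mM HEPES, pH 7.0, with 100 mM NaCl and 0.5 mM DDM.

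Freeze some receptor alone before adding Fab, and sort an early dataset by 3D classification. Otherwise matching classes may differ in whether they have cytoplasmic density. The proportion of particles in the complete class is the measure of the preparation. If many are incomplete despite an intact band on a gel, return to the CHS concentration.

Support for 17 mM is qualitative, and neither the lowest effective amount nor the best is known. Its benefit in nanodiscs or for other antigens has not been tested.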